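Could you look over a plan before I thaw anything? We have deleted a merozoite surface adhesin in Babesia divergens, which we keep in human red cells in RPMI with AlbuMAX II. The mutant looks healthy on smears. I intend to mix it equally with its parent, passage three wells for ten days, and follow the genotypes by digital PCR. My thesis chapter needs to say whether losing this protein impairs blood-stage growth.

Run a parallel set of wells in human serum. In Plasmodium falciparum, losing an invasion ligand can look almost free in AlbuMAX yet be very costly in serum. That evidence is narrow and may not extend to Babesia, but your present design cannot tell you whether it does.

1. Divide one batch of base medium. Add 0.5% AlbuMAX II to one portion and 10% compatible, non-immune human serum to the other.
2. Grow mutant and parent separately in each for at least two replication cycles, so that you do not score the shock of switching.
3. Start replicate 1:1 mixtures in both media, with matched red cells and handling and fixed supplement lots.
4. Calibrate the PCR on known DNA mixtures. Measure the mutant fraction p at mixing and at least daily.
5. For each well, regress ln[p/(1−p)] on time, using quantifiable points only. The negative slope is the cost per day.
6. Report both costs and test the time-by-medium interaction.

Confirm any difference with a second clone, serum pool and cell donor. If neither medium reveals a cost, restrict your chapter's claim to those two conditions.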